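Magnetic shielding calculations are meant to tell chemists whether a ring is aromatic. For small fused rings in excited triplet states, a popular method can pass its own diagnostics yet give a different label from other methods, for unknown reasons. Checks made inside one method cannot test the choice of that method.

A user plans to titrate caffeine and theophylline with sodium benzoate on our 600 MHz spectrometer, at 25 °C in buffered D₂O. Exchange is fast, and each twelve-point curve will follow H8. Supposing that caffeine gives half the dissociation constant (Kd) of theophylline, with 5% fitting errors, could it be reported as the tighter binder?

Those errors also come from inside one choice, so they omit whatever changing it would do. Here the proton is the method and the tidy fit is the diagnostic. Protons on one weakly binding molecule can disagree enough to reverse a ranking, so we would suspect that either compound could still win.

Unlike the chemists, you have no higher-level method among your probes. Fit every resolved, nonexchanging proton separately, including the methyls. If they agree, or the outliers have small or nearly linear shifts, rank by one shared Kd per compound and show the spread. If large, saturating shifts conflict, report them separately. Claim an order only if it survives dropping each proton, and confirm it by another technique if it matters.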